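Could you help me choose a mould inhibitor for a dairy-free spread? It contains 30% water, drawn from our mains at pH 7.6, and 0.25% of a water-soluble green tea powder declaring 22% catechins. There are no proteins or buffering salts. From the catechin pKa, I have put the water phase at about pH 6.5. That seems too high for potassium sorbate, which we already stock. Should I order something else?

Keep sorbate on your list, because your water phase may be near pH 4.3 before you add it. Your estimate covers only 22% of the powder. The remainder may include acid added to stabilise the catechins, enough to overwhelm mains water. That expectation rests on limited evidence and brands differ, so check before ordering.

1. Look for acidulants, carriers and solution pH on the specification.
2. Dissolve your lot in mains water at 2.5 divided by 0.30, or about 8 g/L, and measure the pH.
3. Add your intended sorbate dose and measure again, since sorbate itself will raise the pH of a weakly buffered acidic solution.
4. Calculate the active, undissociated fraction in the water as 1/(1 + 10^(pH − 4.76)). This gives about 2% at pH 6.5, 37% at pH 5.0 and 74% at pH 4.3, so the pH could reverse your decision.
5. Separate the finished spread at 80 °C and read its cooled water beside an extract-free control.

Some sorbic acid will move into the fat, so confirm the dose through shelf-life testing.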